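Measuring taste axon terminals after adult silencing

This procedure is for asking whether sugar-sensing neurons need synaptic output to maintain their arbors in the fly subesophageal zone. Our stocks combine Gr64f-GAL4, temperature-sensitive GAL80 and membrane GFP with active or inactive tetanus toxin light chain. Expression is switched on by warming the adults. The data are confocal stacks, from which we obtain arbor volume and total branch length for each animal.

A hurried experiment could report that silent taste neurons retract when their axons have actually been injured by the toxin. In fly olfactory neurons, such injury is worse in young adults and at high expression, so a week or more at 30°C is a risky default. The settings below are borrowed from one olfactory class and must be checked in taste neurons.

1. Keep cultures at 17°C through development and for about eight days of adult life. Cold rearing keeps expression off, while the additional aging lowers susceptibility to damage.
2. Warm the flies to 27.5°C. Temperature sets the amount of toxin, and we want only enough to stop release.
3. Dissect after roughly four warm days, at about day 12. Any extension adds exposure and requires separate validation.
4. Process inactive-toxin animals in parallel. They account for age, heat and handling. They cannot distinguish injury from silencing, because both occur only with the active protein.
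5. Before the main experiment, vary age, temperature and duration in a small pilot. Inspect blinded stacks for beads, fragments and missing axons, since a volume figure conceals these signs. Where you find them, lengthen the cold wait or reduce the warmth or length of induction.
6. Verify the block, for example by imaging sugar responses in downstream neurons. Healthy axons might merely reflect too little expression. Select the least severe schedule that stops output. If every effective schedule causes damage, do not interpret shrinkage as an effect of silence.
7. Compare unnormalized volumes and branch lengths between genotypes. Scaling each genotype to its own baseline would remove the difference being tested.
8. Report the ages used and describe the manipulation as a block of release. The schedule leaves the earliest adult days untested, and the toxin can affect neuropeptides as well as acetylcholine.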